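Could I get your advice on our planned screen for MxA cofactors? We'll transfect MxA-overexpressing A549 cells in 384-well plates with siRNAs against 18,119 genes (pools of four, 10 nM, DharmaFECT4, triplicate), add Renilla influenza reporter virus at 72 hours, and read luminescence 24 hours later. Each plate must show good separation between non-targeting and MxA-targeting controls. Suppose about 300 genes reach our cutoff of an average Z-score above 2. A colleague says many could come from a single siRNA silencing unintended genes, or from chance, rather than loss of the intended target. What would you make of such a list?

An siRNA silences its intended target through a near-perfect match, but its seed, nucleotides 2 to 8, can also dampen many other transcripts, much as a microRNA does. Pooling four at 10 nM reduces that effect without removing it, so one strong seed can still drive a well.

Let me take chance first. If you average three independent, normally distributed Z-scores, a mean above 2 is about 3.5 standard errors out, giving roughly five false hits among 18,119 genes. If the replicates largely share their deviations, the tail approaches 2.3%, or roughly 400 genes. So triplicates deal well with random noise, but 300 hits is not impressive in itself.

Off-target effects are exactly the kind of deviation that replicates share, because the same sequences go into each. Would the plate controls expose them? No, they only show that transfection and the readout worked. A seed that lowers MxA itself would look just like loss of a cofactor. True cofactors are probably few, so even a 1% artefact rate, about 180 pools, could dominate the list.

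I would treat these as candidates and expect many, perhaps most, to fail. Check for shared seeds, retest with individual and independent siRNAs, and require at least two to agree with confirmed knockdown. Then measure MxA levels, compare cells lacking MxA to establish dependence on it, and confirm the best by knockout or rescue before calling them cofactors.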